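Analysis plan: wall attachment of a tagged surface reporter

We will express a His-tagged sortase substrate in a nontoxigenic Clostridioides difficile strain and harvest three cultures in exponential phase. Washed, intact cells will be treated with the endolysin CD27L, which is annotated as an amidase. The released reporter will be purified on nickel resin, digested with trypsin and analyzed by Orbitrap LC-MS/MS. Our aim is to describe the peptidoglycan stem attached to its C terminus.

The search will include stems that lack L-Ala and begin at D-Glu. Such stems can emerge from this preparation despite the enzyme's annotation, making amidase-based predictions 71.037 Da too heavy per stem.

We will end the reporter peptide at the sorting-motif threonine and allow these additions:

- Glu and meso-diaminopimelate (mDAP) add 301.127 Da.
- A following Ala brings this to 372.164 Da, or a following Gly to 358.149 Da.
- A dimer of the 301.127 and 372.164 Da stems adds 673.292 Da.

Versions retaining L-Ala on one or both stems will remain candidates.

A match at 372.164 Da also fits an untrimmed tripeptide, so fragments will decide the order. Loss of Glu (129.043 Da), leaving y ions shifted by 243.122 Da, will place Glu first. Loss of 89.048 Da will place Ala last. Losses of 71.037 and 200.080 Da will instead indicate Ala first. We will require several concordant ions that the reporter's own residues cannot explain.

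Matches lacking fragment spectra will be reported provisionally as Glu first and Ala last. Stereochemistry will be inferred from known wall chemistry. This design cannot establish whether CD27L or a cellular hydrolase removes L-Ala.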